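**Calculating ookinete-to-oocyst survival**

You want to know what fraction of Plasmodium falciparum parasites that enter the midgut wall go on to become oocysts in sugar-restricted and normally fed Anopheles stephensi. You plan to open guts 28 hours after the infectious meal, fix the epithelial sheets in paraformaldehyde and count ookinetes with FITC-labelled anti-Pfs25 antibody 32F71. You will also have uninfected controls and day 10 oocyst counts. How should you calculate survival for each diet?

The usual calculation divides mean oocysts by mean fluorescent ookinetes, but that denominator is unusable. Antibody 32F71 misses ookinetes in paraformaldehyde-fixed sheets, so heavily infected guts look empty and survival comes out inflated or undefined. Uninfected controls give no warning, since they are also blank. The evidence comes from one protocol and one parasite strain, and the cause is unknown.

Take the denominator from histology. Collect guts from each diet at several times between 24 and 48 hours, cut them completely into 2 µm sections and stain with Giemsa. Read every section at 400× and 1000×, following parasites between sections so that each counts once. Include only those within the epithelium. Each sample is a snapshot, so treat the ratio as an index of survival.

To test your sheets, stain uninfected guts and a known susceptible, infected cohort at 24–32 hours, keeping some mosquitoes until day 10. Blank sheets with plentiful oocysts mean failed detection, while no parasites in either means repeating the feed. Until your stain shows ookinetes inside the epithelium, compare the diets using section counts.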